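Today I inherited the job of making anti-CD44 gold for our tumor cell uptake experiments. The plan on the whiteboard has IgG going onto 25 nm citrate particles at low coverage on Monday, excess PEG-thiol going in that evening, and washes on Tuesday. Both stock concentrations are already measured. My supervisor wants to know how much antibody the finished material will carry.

Monday night worries me. Going first at low coverage does not protect adsorbed IgG, and that much thiol could leave nothing measurable after Tuesday's washes, probably by pushing it off. I will start a day earlier and attach orthopyridyl disulfide-PEG-succinimidyl valerate at 2.5 linkers per antibody, giving the IgG its own sulfur grip on gold. Then I can budget on keeping about half. Experience elsewhere is mixed, so I will make batches with and without linker, strip the washed particles, and quantify both by gel before quoting a number.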